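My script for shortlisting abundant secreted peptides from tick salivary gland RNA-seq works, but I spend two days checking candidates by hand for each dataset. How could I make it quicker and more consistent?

Turn your manual checks into columns the script fills in, then review only the borderline cases. Start with whichever check takes longest.

I'd record ORF completeness, SignalP prediction, DeepTMHMM helices outside the signal peptide, mature length, cysteine count, read coverage, and DIAMOND hits against tick, host and microbial proteins. Unless your libraries are 3′-tag, rank on mean coding-sequence depth and review coverage plots where the TPM rank is much higher, since reads in a long 3′ UTR can inflate TPM. Cluster at about 95% identity with CD-HIT so you inspect one representative per group. Allow ORFs down to about 30 codons, and keep candidates without homologues, as many tick peptides have none.

Assign accept, review or reject with a stated reason, tuning the rules on one dataset you've already curated and testing on another. Save every verdict by sequence so you never judge the same peptide twice, and spot-check about twenty rejects per run.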